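Pore-sizing software is meant to measure the space between the walls of a gel. It does so by finding the distance to the nearest fluorescent matrix. A matrix droplet trapped inside a pore also presents a boundary, so it is treated as a wall and the pore reads too small.

Biofilm software counts dark objects. In cultures being burst by viruses, bacteria unable to make biofilm matrix can still clump, and so score falsely high. Both programs accept whatever presents the right outline, regardless of how it arose.

**Worked case**

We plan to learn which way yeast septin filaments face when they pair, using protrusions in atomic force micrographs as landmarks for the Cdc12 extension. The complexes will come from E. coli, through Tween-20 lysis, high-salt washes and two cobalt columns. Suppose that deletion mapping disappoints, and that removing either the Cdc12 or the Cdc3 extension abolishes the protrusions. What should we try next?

This plan also trusts an outline. The extension corresponds to the true wall or biofilm, and the counterpart of the droplet or clump is probably bacterial lipid, which septins can apparently retain throughout this purification. Held at repeating sites, it would resemble a row of domains, and our model would put protein where lipid lies. Further deletions cannot help, since cargo leaves with its carrier.

Droplets can be excluded by their isolation, and clumps often by their size, but these protrusions need a test of composition. Extract each construct and a buffer blank with chloroform and methanol, and analyze for bacterial phospholipids and leftover detergent. If lipid appears, try washing immobilized complexes with CHAPS before tag cleavage. Remove the CHAPS, confirm that the complexes are intact and depleted of lipid, and reimage. Protrusions that vanish, then return with added lipid, should be assigned to lipid.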